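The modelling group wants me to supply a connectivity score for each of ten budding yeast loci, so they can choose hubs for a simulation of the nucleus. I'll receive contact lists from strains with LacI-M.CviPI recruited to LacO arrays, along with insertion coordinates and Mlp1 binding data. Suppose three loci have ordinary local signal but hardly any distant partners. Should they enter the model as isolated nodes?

These lists arise when an array-bound enzyme marks accessible DNA that approaches it, so they describe the array's position. Within about 3 kb of a pore attachment, distant counts run several-fold to over tenfold below those at 6–9 kb, while local counts hold up. Low scores might therefore reflect placement, though locus and cell state also contribute. I'll measure from each insertion to its nearest Mlp1 peak on either side. For close ones, I'll withhold the score, request arrays 6–9 kb from the nearest peak, and enter those as separate nodes at their own coordinates.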